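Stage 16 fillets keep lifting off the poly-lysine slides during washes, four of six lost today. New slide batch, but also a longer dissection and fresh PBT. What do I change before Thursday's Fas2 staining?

I would go back to the old slides or freshly coat your own, and dissect fewer embryos per slide. The new batch is my first suspect, with the longer dissection close behind. Fresh PBT is least likely unless it was made too strong.

1. Improve the coating. Clean slides with ethanol, cover with 0.01% poly-L-lysine for 10 minutes or so, rinse with water and dry completely. Superfrost Plus slides are a good ready-made alternative.
2. Get to the fix sooner. Aim for 10 to 15 minutes per slide, and lay each embryo on untouched glass, since yolk and debris spoil the surface and repositioned tissue sticks poorly. Choose early stage 16 by gut shape, because cuticle increasingly prevents older embryos from sticking.
3. Keep detergent away until after fixation. Dissect in plain PBS, press the body wall flaps down, and fix in 4% formaldehyde for 20 to 30 minutes. Remake the PBT at 0.1% Triton from a 10% stock, as neat detergent is easy to mismeasure.
4. Wash gently. Keep the slide flat, skip the rocker, and exchange liquid from a corner of the well. Always leave the fillets submerged, because a passing meniscus peels them off.

Before Thursday, put a few quickly dissected spare fillets on an old or home-coated slide and a few on a new one. Fix them, wash in PBS, then wash in PBT. Loss from only the new slide implicates the batch, while loss from both once PBT goes on points to the buffer or your washing. If everything holds, the slow dissection was probably responsible.

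As insurance, fix a collection for whole mounts now. Fas2 staining with 1D4 works well on these, and you can fillet them afterwards in 70% glycerol, so adhesion no longer matters. That is also the better route if you need late stage 16. Any intact fillets that float off on Thursday can still be stained in a dish.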